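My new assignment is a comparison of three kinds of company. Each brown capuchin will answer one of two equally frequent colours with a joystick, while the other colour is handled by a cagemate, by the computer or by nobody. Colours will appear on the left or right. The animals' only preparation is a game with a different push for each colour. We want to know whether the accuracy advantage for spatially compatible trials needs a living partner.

Adding a computer partner doesn't rescue my baseline. When working alone, capuchins with this history push on almost every trial. They get their own colour right and the other wrong wherever it appears, so accuracy is 50% and the advantage vanishes. Once taught to withhold, they show the advantage alone. I could easily credit the cagemate for a contrast produced by a failed control.

Since findings vary from lab to lab, my first table will show absolute accuracy and response rates to each colour in all three conditions. I expect near-total responding in the one with nobody.

On seeing that, I'll train with centred colours, paying one pellet for a correct push or correct restraint and giving a 5 s timeout for errors. The window will grow from 1 s to 5 s, each step requiring two consecutive 40-trial blocks at 80% or better. At test I expect withholding on about a third of no-go trials and few go trials. With that selectivity in place, I'll rerun all three conditions and base the comparison on those sessions.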